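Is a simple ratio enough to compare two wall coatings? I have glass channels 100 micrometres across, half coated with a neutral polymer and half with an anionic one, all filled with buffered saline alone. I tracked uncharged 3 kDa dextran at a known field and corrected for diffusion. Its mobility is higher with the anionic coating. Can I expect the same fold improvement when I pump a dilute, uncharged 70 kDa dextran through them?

Yes, use your ratio. Size becomes a concern when tracers must pass through a polymer network. There, large dextrans can lag behind small ones in dilute gelatin yet outrun them when polyacrylate is included. Reports on that are mixed, so check several sizes if you ever move to gels.

Your channels contain only saline and are thousands of times wider than either molecule, so both dextrans travel with the liquid. Divide the mobility with the anionic coating by that with the neutral coating, and apply this factor to your 70 kDa dextran.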